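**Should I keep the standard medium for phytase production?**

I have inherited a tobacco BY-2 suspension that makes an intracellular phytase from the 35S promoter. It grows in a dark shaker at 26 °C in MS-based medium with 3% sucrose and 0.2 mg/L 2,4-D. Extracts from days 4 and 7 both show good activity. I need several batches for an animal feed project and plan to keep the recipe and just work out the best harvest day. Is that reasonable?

**Best answer**

Yes, keep the recipe, including the sucrose.

Sugar deserves suspicion in a different plant system, namely illuminated Physcomitrella expressing a protein from the actin5 promoter. That moss can live by photosynthesis, and 1% glucose or sucrose can wipe out most of its product over two to three weeks. There, the default is to omit sugar and test auxin directly, although the evidence covers only one line and protein.

Your cells are BY-2 growing in the dark. They do not photosynthesise, so sucrose supplies their carbon and energy, and withdrawing it would starve them. An ordinary harvest time course is all you need:

1. Start at least three flasks from one healthy stock, using your normal dilution, fill volume and shaking speed. Keep the 2,4-D at its usual level.
2. Take a well-mixed sample of known volume each day from day 3 into stationary phase, perhaps day 10. Make sure the series includes the latest day on which you might harvest.
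3. Filter each sample in the same way and record the fresh weight.
4. Extract a weighed portion and measure phytase within the linear range of the assay. Include a no-substrate blank and an untransformed extract, since the cells contain phosphate and phosphatases of their own.
5. Multiply units per gram by grams per litre to obtain units per litre. The day with the richest cells may differ from the day with the most enzyme in the flask.
6. Adopt the day with the highest total and confirm it in your first full batch. If two days are indistinguishable, the earlier one saves shaker time.

After that, keep the age and amount of inoculum constant so that the peak stays predictable between batches.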